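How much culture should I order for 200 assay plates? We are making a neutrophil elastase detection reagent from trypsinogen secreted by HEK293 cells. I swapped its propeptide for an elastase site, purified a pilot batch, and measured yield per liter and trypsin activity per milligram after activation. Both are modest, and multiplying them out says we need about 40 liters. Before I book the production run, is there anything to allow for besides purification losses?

Revisit the construct before booking. Removing trypsinogen's acidic propeptide can reduce expression and leave severalfold less activity per milligram, and both losses would inflate your volume. Rebuild it as signal peptide, entire native propeptide, elastase site, and mature trypsin, with the cut exposing the exact mature N-terminus. Pilot both versions together, since evidence for this benefit is narrow and may not extend to elastase. Then calculate liters as total activity needed divided by (milligrams per liter × activity per milligram). The rebuilt reagent is unsuitable for samples containing enterokinase.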